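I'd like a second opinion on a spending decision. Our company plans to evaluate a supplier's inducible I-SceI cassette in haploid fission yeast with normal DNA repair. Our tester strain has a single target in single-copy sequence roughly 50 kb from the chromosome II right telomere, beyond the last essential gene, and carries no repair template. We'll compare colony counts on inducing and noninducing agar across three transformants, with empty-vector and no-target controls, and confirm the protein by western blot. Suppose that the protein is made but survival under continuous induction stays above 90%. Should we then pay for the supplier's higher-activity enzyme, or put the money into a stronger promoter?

Both purchases assume that high survival means too little cutting, so I would look at whether a cut at this site has to kill. In a haploid without a template, repeated cleavage in an essential region should be largely lethal, because both sisters get cut and accurate rejoining restores the target. Mutations that destroy the site normally rescue only a small minority, so they are an unlikely explanation for survival above 90%.

Your site is different because everything beyond it is dispensable. A cell can lose that fragment, and the target with it, and still form a colony provided it stabilizes the end. Direct telomere addition is usually inefficient, which by itself would still predict substantial killing. But fission yeast chromosomes I and II have related sequences near their ends, and repair is intact in your strain. Although the target lies in unique sequence, resection can travel many kilobases and may expose a repeat that allows copying from another chromosome end. Supplying no template therefore does not mean the cell has none. I can't say how efficient that rescue is at your locus, but it could leave colony counts nearly unchanged despite thorough cutting.

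Your controls would not distinguish this from a weak enzyme. The western shows that protein is present, and the empty-vector and no-target strains address toxicity, but none shows what happened to the target. Poor cleavage remains possible, yet survival here is weak evidence for it.

I would pay for neither on that result. First test about twenty induced survivors by PCR across the target and at a unique distal marker, with an internal control and uninduced colonies alongside, sequencing any retained sites. Lost or altered targets would mean the cassette works and the tester is unsuitable. Only if most remain intact would I consider an upgrade, leaning toward the more active enzyme because protein is already being made.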